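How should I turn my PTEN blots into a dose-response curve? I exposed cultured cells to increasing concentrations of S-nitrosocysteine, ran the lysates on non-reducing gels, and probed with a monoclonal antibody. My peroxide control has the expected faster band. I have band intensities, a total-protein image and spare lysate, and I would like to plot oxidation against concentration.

**Best answer:** Plot how much of the reduced band disappears. S-nitrosocysteine can convert PTEN into an oxidized form that a monoclonal detects poorly. That protein is largely missing from oxidized/(oxidized + reduced), so the familiar ratio reads too low. Your peroxide lane only shows that the antibody sees the peroxide product.

Divide each reduced band by its lane's total-protein stain to get R, and calculate:

**Percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated)**

Never normalize to summed PTEN bands, since that sum can shrink with oxidation.

To confirm the cause, remove any excess alkylator and split every SDS lysate, including untreated, three ways. Give the portions vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C in darkness. Quench in non-reducing sample buffer with 100 mM maleimide and blot them together. Restoration by DTT alone supports a disulfide, provided your ascorbate works on a known S-nitrosothiol.

Evidence for this detection problem is limited to one antibody and cell type, so check whether your own summed signal falls with dose and returns with DTT.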